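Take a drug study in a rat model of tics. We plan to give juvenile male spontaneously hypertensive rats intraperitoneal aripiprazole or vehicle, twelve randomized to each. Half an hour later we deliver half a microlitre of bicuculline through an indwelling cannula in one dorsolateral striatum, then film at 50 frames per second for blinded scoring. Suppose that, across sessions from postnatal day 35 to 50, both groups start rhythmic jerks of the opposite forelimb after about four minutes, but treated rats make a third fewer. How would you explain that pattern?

Bicuculline blocks GABA-A receptors, releasing a patch of motor striatum from inhibition, so its bursts drive jerks of the opposite forelimb. Could the cannula or fluid be responsible instead? Half a microlitre is a routine volume, and mechanical injury would hardly produce rhythmic jerks after the same four-minute delay, session after session. That timing fits drug diffusion, and both groups share the procedure, so it cannot explain their difference. The unchanged onset suggests that the trigger remains intact while its output is damped. We conclude that bicuculline induces the tics and aripiprazole cuts their number by a third, most plausibly because its partial agonism at D2 receptors tempers dopamine signalling in the circuit.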